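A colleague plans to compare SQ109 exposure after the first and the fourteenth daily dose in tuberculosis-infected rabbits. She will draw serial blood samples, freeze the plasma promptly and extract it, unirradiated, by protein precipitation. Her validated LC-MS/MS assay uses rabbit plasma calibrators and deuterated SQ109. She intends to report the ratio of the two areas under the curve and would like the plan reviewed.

SQ109 in infected rabbits is a reason to look at how the samples are prepared. When the drug is measured in pieces laser-microdissected from gamma-irradiated frozen lung sections, it reads well below tissue homogenates, by roughly tenfold for cellular lesions and 2.5-fold for uninvolved lung. Standards added at extraction cannot reveal drug that went missing beforehand or stayed in the section. Because those shortfalls are unequal, each tissue has to be scaled to its own homogenates before regions are compared.

Her samples, however, are all unirradiated plasma. Nothing is sectioned or dissected, and both halves of her ratio come from the same liquid matrix, which is also the matrix of her calibrators. The internal standard mixes directly with the sample and accompanies the drug through precipitation and ionization, which is the job it is meant to do.

The plan needs no scaling factor or added homogenates. She should run her usual quality controls, calculate the area over the same dosing interval on each day, and divide the later area by the first, as proposed.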